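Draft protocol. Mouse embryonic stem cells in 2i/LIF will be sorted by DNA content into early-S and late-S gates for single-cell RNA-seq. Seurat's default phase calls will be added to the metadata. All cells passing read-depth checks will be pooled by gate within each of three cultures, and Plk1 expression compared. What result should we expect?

Comments. The phase calls apply markers from one system to another, where unrecognized cells can land in a fallback class. Seurat's human tumor lists can put most S-phase mouse stem cells in G1, probably through biological mismatch, which is why ordering them calls for markers derived against their own replication.

That error may well appear in your metadata. To affect the result, however, the labels would have to select, group or adjust the data. Your pools are defined by gate and retain cells of every label. Expect more Plk1 in late S, and proceed as drafted.

1. Apply the read-depth checks.
2. Sum counts by gate and culture.
3. Normalize, and compare late with early S, pairing by culture.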